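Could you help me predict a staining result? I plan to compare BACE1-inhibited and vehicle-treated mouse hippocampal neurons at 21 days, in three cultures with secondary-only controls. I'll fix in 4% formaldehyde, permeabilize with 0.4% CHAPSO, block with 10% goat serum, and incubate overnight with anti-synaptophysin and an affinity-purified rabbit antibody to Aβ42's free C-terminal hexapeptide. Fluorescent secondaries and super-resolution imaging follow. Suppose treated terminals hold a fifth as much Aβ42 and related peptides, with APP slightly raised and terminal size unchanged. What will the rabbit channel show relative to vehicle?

Let's follow a peptide inside a treated terminal. While the inhibitor is present, little new Aβ42 arrives. When we remove the medium, BACE1 could start recovering, but a brief rinse allows seconds to minutes, too little to rebuild the missing four fifths. Formaldehyde then crosslinks the peptide to its neighbours. CHAPSO can support γ-secretase activity in unfixed membranes, but the crosslinked enzyme is unlikely to make much peptide overnight. Some loosely held peptide washes away, probably a similar fraction in both groups.

Next the antibody arrives. Could it settle on APP, which contains the same six residues? In APP they continue into the rest of the transmembrane helix, so the free carboxylate the antibody recognizes doesn't exist. To hide the drop, APP binding would have to supply much of the vehicle signal, which is unlikely for an end-specific antibody. The α-secretase product p3 ending at residue 42 would bind, but we have already counted related peptides in the fivefold fall.

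So we expect a much dimmer rabbit channel within synaptophysin-positive terminals, with fewer detectable puncta and background-subtracted intensity roughly a fifth of vehicle. Any nonspecific primary binding, which secondary-only controls miss, would leave it somewhat above that.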